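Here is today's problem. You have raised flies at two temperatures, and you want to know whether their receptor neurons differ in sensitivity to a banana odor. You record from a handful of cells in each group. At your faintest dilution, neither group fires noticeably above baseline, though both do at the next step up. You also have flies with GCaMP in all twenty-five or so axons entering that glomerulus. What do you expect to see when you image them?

Image that faintest dilution, and be ready for a small, real response. You might think a noisy indicator could never beat an electrode. But your electrode listened to one cell at a time, and the microscope collects twenty-five on every puff, in every fly.

Put numbers on it. Detectability equals the rate increase, times the square root of the axon count, divided by the standard deviation of rate across trials. Suppose your confidence interval and dose curve make two extra spikes per second plausible, and the standard deviation is four. One cell gives 0.5, while twenty-five give 2.5. Shared fluctuations and imaging noise will take some of that away, and the evidence for this advantage is slim, so find your own threshold. Outline the entire glomerulus, average ΔF/F within each animal, and ask whether it beats solvent and climbs with concentration.

Now, if the cooler flies respond more brightly, are their receptors more sensitive? You cannot tell yet. Cool rearing can raise terminal calcium without detectably altering firing, probably through more and larger synapses. Equal brightness would not settle it either. Put the spike dose-response curves beside the images before you decide.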